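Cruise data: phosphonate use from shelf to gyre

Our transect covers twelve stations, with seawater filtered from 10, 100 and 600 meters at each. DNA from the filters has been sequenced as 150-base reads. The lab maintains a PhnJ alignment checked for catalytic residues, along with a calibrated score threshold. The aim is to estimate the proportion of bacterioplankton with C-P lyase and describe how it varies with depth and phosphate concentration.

The customary analysis counts phnJ alone, but that figure can be around ten times an obligate partner's and trend the opposite way, even with calibrated thresholds. Misassigned short reads are the likely, though unproven, reason.

1. Search phnI, phnJ and phnM individually. They nearly always occur together, so their abundances should match.

2. Compute (hits ÷ length ÷ average copies per carrier) ÷ (mean hits ÷ length for several universal single-copy genes). The copy term matters because phnM can be duplicated.

3. Flag samples whose estimates differ beyond counting noise and single-copy variation. Background does most harm where carriers are scarce.

4. Tabulate taxonomy by gene and depth, then recompute from lineages present for all three, because unpartnered hits are doubtful.

5. Retest excess hits at higher identity and against a general database. Any subunit could be inflated, and a sound fix produces convergence.

6. Accept depth or phosphate trends only when unanimous, since two genes can share a background.

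7. Record all unresolved estimates, provisionally favoring low, taxonomically reasonable ones. Poor reference coverage can also cause undercounting.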